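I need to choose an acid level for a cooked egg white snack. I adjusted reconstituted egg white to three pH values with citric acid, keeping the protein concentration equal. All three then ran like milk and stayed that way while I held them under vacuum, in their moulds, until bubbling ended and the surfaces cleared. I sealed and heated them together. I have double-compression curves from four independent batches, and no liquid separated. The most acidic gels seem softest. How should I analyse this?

You can compare hardness directly. Softness becomes misleading when acid or calcium turns a suspension into a weak gel before the air has been removed, because heating then merges the retained bubbles into voids. Your mixtures already contained the acid and remained fluid throughout thorough degassing, so their bubbles could escape. An ordinary texture analysis suits your question.

1. Confirm that the cores had the same dimensions and were tested at the same temperature, speed and percentage compression. Exclude a curve only for a recorded fault, such as a tilted specimen.
2. Take the peak force of the first compression as hardness. Calculate cohesiveness by dividing the force area of the second compression by that of the first.
3. Average the cores within each batch and pH. This matters most for getting the uncertainty right, since cores from one mixture are subsamples. You have four independent values per treatment.
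4. Plot those averages against measured pH, joining points from the same batch. This shows whether the softening is consistent or depends on one preparation.
5. Fit an analysis of variance with pH as the treatment and batch as a block. Inspect the residuals, and consider log hardness if the spread grows with the mean. Use Tukey comparisons and report the differences with confidence intervals. Repeat the analysis for cohesiveness.
6. Choose the acid level that meets your texture target and tastes right. With only three levels, avoid predicting beyond the range you tested.

If the decrease is clear, report that the lowest pH gives a softer egg white gel under this heating schedule. It is reasonable to attribute that to the protein gel itself, particularly as protein content was matched and no liquid was lost. Compression does not reveal which molecular interactions changed, but you do not need that information to select the recipe.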